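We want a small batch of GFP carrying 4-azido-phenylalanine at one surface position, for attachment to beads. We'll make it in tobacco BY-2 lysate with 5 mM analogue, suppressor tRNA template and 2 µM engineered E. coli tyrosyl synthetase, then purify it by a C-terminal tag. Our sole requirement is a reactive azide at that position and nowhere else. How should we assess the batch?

You are adding a catalyst to an extract that may have an equivalent, which makes it hard to say whose work the product is. Indeed, BY-2 lysate supports amber suppression with this analogue and tRNA without engineered synthetase, probably using host enzymes. Anyone claiming that the added enzyme works needs an increase over a reaction lacking only that enzyme.

Your requirement, though, concerns the protein alone. An azide at the intended position is the same whichever synthetase delivered it, so a synthetase-free reaction couldn't change your decision.

Use the ordinary product checks. Click a fluorescent alkyne onto an aliquot and look for a labelled full-length band on a gel. Then map the peptides by mass spectrometry, and accept the batch if it labels and the analogue appears only at your chosen site.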